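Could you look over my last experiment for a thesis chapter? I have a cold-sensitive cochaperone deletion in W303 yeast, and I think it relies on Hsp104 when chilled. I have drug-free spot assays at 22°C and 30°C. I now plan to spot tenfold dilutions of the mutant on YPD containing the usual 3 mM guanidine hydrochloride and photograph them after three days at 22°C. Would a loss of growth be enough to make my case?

No, because wild type could give you the same photograph. Although 3 mM is well tolerated at 30°C, it inhibits normal yeast around 22°C, sometimes leaving dilute spots blank.

Your decisive experiment is to delete HSP104 in the mutant and compare the double deletion with both singles and the parent at 22°C without drug. Claim dependence only if the deletion reproduces the defect.

For a supporting guanidine figure, find your own dose, since the limited plate evidence supplies none for 22°C. Spot parent and mutant dilutions on 0, 0.5, 1, 2 and 3 mM at that temperature. Don't substitute streaks, which understate the inhibition. Put the parent on matching plates at 30°C to check the medium. Photograph on day three and again later to catch delayed colonies.

Choose a concentration at which the parent still forms single colonies reliably, and verify that it cures a prion reporter at 22°C. Then calculate treated growth divided by untreated growth for each strain. The mutant is unusually sensitive only if its ratio falls below the parent's.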